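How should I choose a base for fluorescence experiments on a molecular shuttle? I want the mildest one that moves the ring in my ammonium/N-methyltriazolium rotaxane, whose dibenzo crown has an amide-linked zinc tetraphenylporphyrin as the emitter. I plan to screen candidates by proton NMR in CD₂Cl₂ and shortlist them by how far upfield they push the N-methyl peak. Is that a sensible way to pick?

That ranking would throw out the bases that work. Your porphyrin crown reverses the methyl response, so successful deprotonation moves it approximately half a ppm downfield.

Score the screen on the triazolium C–H (about 1.5 ppm downfield), its neighbouring CH₂ (about 0.7 downfield) and the CH₂ groups either side of the ammonium (about 1.2 upfield). Though never benchmarked against a separate measure of ring position, these respond normally with the porphyrin attached. Choose the mildest base that gives all three changes and lets acid roughly restore the starting shifts.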